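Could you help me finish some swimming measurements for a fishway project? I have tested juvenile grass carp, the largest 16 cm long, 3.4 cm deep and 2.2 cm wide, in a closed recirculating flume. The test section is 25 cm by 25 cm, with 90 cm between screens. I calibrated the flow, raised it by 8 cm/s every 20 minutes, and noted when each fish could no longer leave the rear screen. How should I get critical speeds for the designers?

A hasty result would understate the carp's ability if it came from a tight flume accepted merely because the fish blocked under 10% of it. Close to that limit, speeds can be some 20–25% low despite room for the tail, and correcting afterwards recovers little. Fishway work needs blockage near 2% and a section at least four body lengths long.

Your flume meets both needs. The largest fish presents π × 3.4 × 2.2/4 = 5.9 cm² in a section of 625 cm², which is under 1%, and it has over five body lengths in which to surge and drop back. You can analyse the runs in the normal way.

1. For each fish, find the highest calibrated speed that it held for the full 20 minutes.
2. Add 8 cm/s multiplied by the fraction of the next stage that it completed.
3. Report the mean, spread and confidence interval, together with fish sizes, water temperature, step protocol and section dimensions.

The solid-blocking correction would add only about 0.3%, so it makes no practical difference. There is no reason to rebuild the flume or adjust your figures upward.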